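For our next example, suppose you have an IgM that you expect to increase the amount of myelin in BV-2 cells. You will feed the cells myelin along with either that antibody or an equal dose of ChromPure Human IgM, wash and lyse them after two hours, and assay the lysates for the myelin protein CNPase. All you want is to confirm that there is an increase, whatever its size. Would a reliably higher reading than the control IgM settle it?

To answer that, ask whether an antibody could beat this control without beating cells given only myelin and buffer. That can happen when the control falls below vehicle, as this product does when BV-2 cells or primary rat microglia are followed for 24 hours with pHrodo-labelled myelin in low serum. In that assay an inactive antibody can look stimulatory, and you must judge any increase against vehicle.

Now look at what we are measuring, which is CNPase in two-hour BV-2 lysates. Here the same control matches or exceeds vehicle. Follow the logic through. If your antibody is above the control, and the control is at least as high as vehicle, your antibody is above vehicle as well. You might understate the gain, but its size was never our question.

So proceed in the ordinary way. Take the antibody-to-control ratio in each of at least three independent experiments, build a confidence interval from the logarithms, and return it to the ratio scale. If it sits wholly above 1, conclude that the antibody increases the two-hour myelin reading.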